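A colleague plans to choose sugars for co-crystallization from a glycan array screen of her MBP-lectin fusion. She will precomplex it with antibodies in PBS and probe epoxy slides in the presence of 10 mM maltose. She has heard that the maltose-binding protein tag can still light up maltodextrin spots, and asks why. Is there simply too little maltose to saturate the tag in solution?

She should expect those signals. Maltose removes most tag binding but leaves some on maltotriose and longer maltodextrins, which could send her into crystallization trials with the tag's ligands. Her explanation does not fit, however. At 10 mM, maltose is at roughly 10,000 times its Kd, so MBP can be saturated in solution and still give spots. Maltotriose clears the visible tag signals, probably because it binds about six times more tightly.

The main change to her plan is to replace the maltose with 10 mM maltotriose during precomplexing and binding. The washes need competitor too, and 1 mM maltotriose is one option, though the best recipe is unsettled. She should also probe with MBP alone, at the fusion's molarity and with the same antibodies, both with and without maltotriose. Its maltodextrin spots should disappear with competitor, and any that remain must be excluded.

She should order for crystallization only those glycans that are positive in every replicate spot with the fusion and negative with the blocked tag.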